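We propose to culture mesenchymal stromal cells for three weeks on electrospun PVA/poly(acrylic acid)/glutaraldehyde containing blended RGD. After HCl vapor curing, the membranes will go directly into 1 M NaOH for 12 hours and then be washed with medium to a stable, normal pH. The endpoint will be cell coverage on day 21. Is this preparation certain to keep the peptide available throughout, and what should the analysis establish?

We expect better early adhesion, because NaOH treatment retains peptide that would otherwise leach from intact fibers during a water soak. Treated and dried membranes are known to hold RGD for a further day in water, which does not guarantee three weeks in medium.

The first analysis will cross peptide presence with a 12-hour soak in water or NaOH, with all four groups washed to equal pH. A few hours after seeding, we will shake plates at 50 rpm for 10 minutes and quantify attached cells. Unshaken counts can conceal the effect and will not be used. A gain restricted to RGD plus NaOH will count as success. A matching gain on NaOH-treated plain PVA will be read as a surface effect.

The second analysis will follow labeled RGD in membranes and medium through day 21, with clumping and coverage recorded in parallel cultures. Any early benefit in water-soaked RGD membranes must also last that long to justify omitting NaOH. We will begin the main study when both the attachment and retention checks pass.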